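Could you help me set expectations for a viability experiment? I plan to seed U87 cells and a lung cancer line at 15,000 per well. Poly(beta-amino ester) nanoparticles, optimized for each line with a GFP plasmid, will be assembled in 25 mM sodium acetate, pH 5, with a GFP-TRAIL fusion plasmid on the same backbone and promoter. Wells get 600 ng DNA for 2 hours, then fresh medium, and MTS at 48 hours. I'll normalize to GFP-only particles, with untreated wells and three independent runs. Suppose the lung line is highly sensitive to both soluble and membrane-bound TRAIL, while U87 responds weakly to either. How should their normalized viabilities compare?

Your readout depends on the plasmid entering cells, the fusion reaching their surface, and the resulting deaths lowering the MTS signal, so it helps to follow that route.

The first possible loss is that delivery optimized with GFP might not carry over. These particles assemble mainly through charge, however, and the backbone, promoter and DNA mass are unchanged. TRAIL adds under a kilobase to a plasmid of several kilobases, so you lose roughly 10–20% of the copies per dose. Erasing a large sensitivity difference would take a severe expression failure specific to the lung line, which is unlikely. Weak green fluorescence there at 48 hours could simply mean that the expressing cells have died.

Next, the protein could stay on the producing cells, leaving little in the medium. That would matter if the lung line responded only to soluble TRAIL, but it also responds to the membrane-bound form. Surface TRAIL can kill touching neighbours, so death can extend beyond the transfected fraction. The medium change at 2 hours removes spare particles before appreciable protein is made, and anything shed afterwards stays in the well.

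Finally, MTS reflects the metabolism of the remaining cells, including losses from polymer toxicity. Your GFP-only particles account for that within each line. It would obscure the comparison only if those controls were already badly depleted, which is unlikely after optimization and would be obvious against your untreated wells.

You should therefore expect clearly lower normalized viability in the lung line, with U87 staying near its GFP control or falling modestly. As rough estimates, that could mean 20–50% for the lung line and 75–100% for U87, depending on the transfected fraction and cell contact. Your design supports reading that gap mainly as a difference in TRAIL sensitivity.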